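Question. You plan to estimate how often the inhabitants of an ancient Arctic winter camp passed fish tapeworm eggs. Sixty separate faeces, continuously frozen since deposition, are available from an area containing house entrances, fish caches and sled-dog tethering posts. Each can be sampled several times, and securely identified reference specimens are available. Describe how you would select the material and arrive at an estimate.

Model answer. Decay would ordinarily be the first concern, but continuous freezing favours the survival of eggs and molecules alike. The harder problem is that the objects are detached from their sources and must be assigned by a proxy. A proxy that separates sources in one setting may lump them together in another, enlarging the category of interest. A fluorescent marker for zebrafish pacemaker cells, for example, also marks the heart's covering, and in certain mutants suggests extra pacemaker tissue where it is missing.

The natural proxy here is the sterol and bile acid profile, and the competing source is the sled team. Fish-fed dogs can carry fish tapeworm, so admitting their faeces would credit people with canine infections, and raise the estimate if dogs were infected more often. Slight evidence from temperate sites shows that coprolites classed as human by lipids can contain plentiful dog DNA. Whether frozen faeces behave this way needs checking.

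Selection should therefore never rest on lipids alone, nor should DNA testing be reserved for pieces near the posts. Profile the lipids, then extract about 0.25 g from the interior of every candidate and sequence 2–4 million shotgun reads. Assign deduplicated reads against a broad database and check for age-related damage. Calculate dog reads divided by dog plus human reads, judging it against blanks, sediment and the references. Report dog-dominated pieces as possibly canine and those without usable DNA as unconfirmed. Count eggs by microscopy, and estimate frequency only among specimens that both methods call human.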